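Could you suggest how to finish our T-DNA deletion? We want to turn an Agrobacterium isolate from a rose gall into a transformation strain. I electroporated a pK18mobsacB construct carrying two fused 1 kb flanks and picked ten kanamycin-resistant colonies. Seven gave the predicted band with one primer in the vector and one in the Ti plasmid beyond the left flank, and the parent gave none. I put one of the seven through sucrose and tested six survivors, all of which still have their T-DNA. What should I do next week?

Keep your construct and screen more survivors. Some Agrobacterium strains yield no first crossover with a non-replicating donor, and their resistant colonies are merely background. Those strains call for a replicating donor with a selectable cassette between the flanks. Your PCR, however, joins the vector to DNA outside the cloned flank, so integration has happened. The second crossover can either restore the original locus or delete it, and six parental colonies from one integrant are no reason to redesign.

1. Grow three or four verified integrants separately overnight at 28°C without antibiotics.
2. Plate dilutions on medium containing 10% sucrose.
3. Patch about 48 survivors with and without kanamycin. Keep the sensitive ones, since resistant survivors may simply have inactivated sacB.
4. Test them with primers outside both flanks, and check that an internal T-DNA product is absent.
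5. Sequence a candidate's genome to confirm an otherwise intact Ti plasmid.
6. Check for loss of gall formation alongside the parent, and test reporter delivery separately.

This route will also leave your deletion free of any scar.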